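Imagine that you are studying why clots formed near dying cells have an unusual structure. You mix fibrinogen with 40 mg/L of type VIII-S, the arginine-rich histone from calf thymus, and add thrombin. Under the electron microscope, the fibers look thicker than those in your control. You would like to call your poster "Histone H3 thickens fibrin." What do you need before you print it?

You need to repeat the experiment with pure H3. Digest that thymus powder with trypsin, run LC-MS/MS, and you should expect H4 and H2 variants to dominate, with H3 well behind. Any of them might explain your pictures. Only one laboratory supplies this ranking, so test each lot yourself and back up the spectrometry with an immunoblot. Could the thick fibers identify the protein? No, because this fraction can also thin them, and turbidity is similarly inconsistent. For now, your poster should say "mixed core histones, 40 mg/L" and give the lot.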